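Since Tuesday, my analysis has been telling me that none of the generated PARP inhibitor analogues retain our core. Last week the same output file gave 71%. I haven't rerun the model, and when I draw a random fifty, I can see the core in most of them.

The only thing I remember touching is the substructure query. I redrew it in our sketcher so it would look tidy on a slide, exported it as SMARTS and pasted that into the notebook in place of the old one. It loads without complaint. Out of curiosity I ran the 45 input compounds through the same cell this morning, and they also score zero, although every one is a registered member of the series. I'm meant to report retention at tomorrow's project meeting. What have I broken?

You have almost certainly broken the query, and your molecules are fine. The likeliest cause is that the sketcher exported the aromatic rings as alternating single and double bonds. RDKit and similar toolkits mark those bonds as aromatic when reading molecules but take SMARTS literally, so the query loads happily and matches nothing, including your 45 inputs.

Look at the SMARTS for equals signs within rings that should be aromatic. If they are there, export the bare core as SMILES and read it with Chem.MolFromSmiles, which you can use directly as the query. It then gets the same aromaticity treatment as your compounds. This matters particularly for the fused lactams common in PARP inhibitors, which sketchers and toolkits can classify differently.

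If that fails, check for explicit hydrogens or R groups added while tidying. Hydrogens drawn as atoms will not match molecules whose hydrogens are implicit, and an attachment point can demand a substituent, so delete both. Next, check whether you drew a different tautomer or charge state, and copy the form shown by an input compound as loaded in the notebook. To locate a stubborn mismatch, remove pieces of the query until that compound matches.

The quickest route for tomorrow may be to recover the old query from version control, a notebook checkpoint or IPython's history, which you can search across sessions with %history -g MolFromSmarts. Failing that, derive the maximum common substructure of the 45 inputs, requiring complete rings, and trim it to the intended core.

Restart the kernel once you have saved the query, and rerun everything. You should get 45 out of 45 inputs and, with an equivalent query, 71% of the outputs, which you can then report. If a rebuilt query gives a different figure, inspect some matches and misses, and report that number with its core definition. Leave the input check in as an assertion so any future slip stops the notebook immediately.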